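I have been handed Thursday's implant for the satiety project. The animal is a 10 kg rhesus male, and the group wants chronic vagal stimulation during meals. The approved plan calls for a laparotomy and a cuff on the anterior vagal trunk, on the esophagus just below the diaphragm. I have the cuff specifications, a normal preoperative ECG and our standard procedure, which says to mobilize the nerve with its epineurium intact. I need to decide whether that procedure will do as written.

What would make me depart from it? In a rhesus neck, the sympathetic trunk usually lies against the vagus and sometimes shares its covering. A cuff around that apparently single cord can drive both nerves and may speed the heart. There I would trace the trunk and separate it first, opening the shared epineurium if necessary.

But this cuff goes on the abdominal esophagus. At that level the sympathetic chains lie back against the vertebral column, well away from the anterior vagal trunk. There is no adjoining chain for me to catch, and opening the epineurium would risk fascicles for nothing.

So I will follow the standard procedure. I will identify the nerve, free enough length for the cuff, preserve its covering and blood supply, and seat the cuff without compression. Then I will leave slack in the lead, check impedance against this cuff's specifications and finish the protocol's usual checks. I will not borrow slowed breathing as an acceptance criterion, since this site is below the pulmonary branches. The plan stands as written.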